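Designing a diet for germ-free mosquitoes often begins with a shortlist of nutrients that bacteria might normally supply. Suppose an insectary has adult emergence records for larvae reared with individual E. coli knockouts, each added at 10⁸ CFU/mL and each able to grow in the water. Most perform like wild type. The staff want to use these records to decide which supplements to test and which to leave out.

Exclude nothing yet. Such a heavy inoculum can entirely hide a pathway's contribution, probably because larvae digest cells already stocked with nutrients from broth. Rescreen all knockouts, including the apparently normal ones, using washed cells at about 10³ CFU/mL, and retain 10⁸ to test rescue. Evidence for the best dose is thin, so first check that wild type supports development reliably. Count bacteria in water and washed larvae to detect poor growth or colonization. Build the shortlist from pathways whose loss impairs development despite normal counts, confirmed by complementation.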